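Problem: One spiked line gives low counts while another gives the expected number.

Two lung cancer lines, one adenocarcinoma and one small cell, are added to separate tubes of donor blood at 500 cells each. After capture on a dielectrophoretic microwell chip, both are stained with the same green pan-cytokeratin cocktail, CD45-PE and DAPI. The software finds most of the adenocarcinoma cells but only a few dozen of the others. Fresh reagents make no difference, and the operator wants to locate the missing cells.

A captured cell is counted only if its cytokeratin signal clears the threshold. When the protein is sparse, directly labelled cocktails can leave about 90% of cells below it despite recognising most isoforms.

**Remedy:** Build up brightness with a secondary antibody, several of which attach to each primary.

1. Treat fixed, permeabilised, Fc-blocked cells with unconjugated AE1, AE3 and CK3-6H5 for 30 minutes, beginning at 5 µg/mL. Rinse three times.
2. Follow with 10 µg/mL Alexa Fluor 488 anti-mouse IgG1, CD45-PE 5B1 at about 1:11 and 0.5 µg/mL DAPI for 20 minutes. Rinse three times.
3. Reset the threshold against the troublesome line, unspiked blood and a control omitting the cytokeratin antibodies.

**If leukocytes turn green:** Confirm that the secondary recognises only IgG1 and that the CD45 antibody belongs to another subclass. Clone 5B1 is a suitable IgG2a, whereas HI30 and J33 are IgG1.

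**If counts stay low:** Count cells before staining and run both stains on matched aliquots. Enrichment loses cells, and dielectrophoresis holds small ones less firmly. Amplification cannot rescue lost or cytokeratin-free cells.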